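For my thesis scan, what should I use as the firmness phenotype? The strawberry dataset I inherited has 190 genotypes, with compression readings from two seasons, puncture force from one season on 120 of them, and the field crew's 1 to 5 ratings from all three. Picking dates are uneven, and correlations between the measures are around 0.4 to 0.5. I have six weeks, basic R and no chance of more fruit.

Use the three seasons of ratings, unless compression matches them for heritability and genomic prediction. In strawberry, hand scores can capture more genetic signal than non-destructive compression, possibly because compression blends skin, flesh, size and turgor. Your crew's single 1 to 5 rating is cruder than trained, separate skin and flesh scores, and may discriminate poorly if most lines are firm, so check both. Puncture on 120 loses too much power. Correlations of 0.4 to 0.5 are unsurprising for noisy measures of related properties and don't tell you which is better. I wouldn't average them together.

I'd work in this order:

- Spend the first week checking names, units and outliers, and tabulating genotypes by picking date. Average the berries to one value per genotype per pick, and give each season and date combination its own label.
- In lme4, fit `lmer(rating ~ genotype + season + (1|pick) + (1|genotype:season))`, with the predictors as factors, and extract genotype means with emmeans. Drop the last term if most genotypes have only one pick per season. Do the same for compression. For ratings, add `(1|scorer)` if recorded, keeping scorers separate when averaging.
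- Refit both with genotype random to estimate the heritability of genotype means, and plot seasons against each other to see how repeatable the ranking is.
- Using rrBLUP's `kin.blup`, train on 80% of genotypes and correlate predictions with the held-out means. Average over about 100 random splits, using the same ones for both traits.
- Scan your chosen trait's adjusted means with a kinship correction, using rrBLUP or GAPIT, dropping markers below 5% minor allele frequency. Check the QQ plot before adding principal components.
- Repeat for each season separately, then for the other two measures. Look for effects in the same direction at your top markers, without expecting significance each time.

The main trap is that picking date can be confounded with earliness. If dates share few genotypes, adjustment can remove real genetic differences, so run it with and without the pick term and report whether the peaks hold.

If the seasons barely agree, present them separately.

Write down your choice before seeing any scan, and keep the last two weeks for writing. With 190 genotypes you may find no significant peak, but heritability, predictive ability, agreement among methods and effects at published firmness loci still make a sound chapter.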